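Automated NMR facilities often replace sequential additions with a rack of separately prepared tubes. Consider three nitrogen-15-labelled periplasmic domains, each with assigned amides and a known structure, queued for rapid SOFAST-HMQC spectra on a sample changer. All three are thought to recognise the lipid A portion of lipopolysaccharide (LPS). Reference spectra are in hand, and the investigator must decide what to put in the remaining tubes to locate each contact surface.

Peak movements in such spectra arise when a protein exchanges rapidly between free and bound states, so that each displacement reflects the fraction bound. That fraction depends on accessible ligand. Rough LPS looks convenient because it is compact and uniform, but it dissolves so poorly that a whole rack may read negative, detergent notwithstanding.

Fill the tubes with purified smooth LPS instead, since its O-antigen helps carry lipid A into water. Keep the protein concentration and detergent-free buffer constant, and plan points at 0, 0.1, 0.2, 0.5 and 0.8 mg/mL.

Run the low doses first, and calculate each peak's intensity relative to the blank before releasing the next tube. Some domains fade entirely at the middle doses, probably through attachment to micelles, which identifies only the binding domain. Where signals persist, look for small displacements near 0.8 mg/mL that group together on the structure. Saturation is not expected.

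The approach has been established in only one transport system, so judge each domain by whether its pattern strengthens consistently across the tubes.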